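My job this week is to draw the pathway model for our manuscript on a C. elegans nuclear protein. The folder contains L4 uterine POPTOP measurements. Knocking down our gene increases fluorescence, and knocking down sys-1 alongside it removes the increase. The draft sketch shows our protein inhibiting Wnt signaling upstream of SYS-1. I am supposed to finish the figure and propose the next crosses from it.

Multicopy POPTOP in the L4 somatic gonad can brighten as nuclear POP-1 builds up, even though signaling normally lowers nuclear POP-1. Losing the activator LIT-1 raises it two- to threefold. Our inhibitory bar could therefore have the wrong sign. The double knockdown shows only that the fluorescence needs SYS-1.

Since this behavior isn't consistent across labs, I'll first check a temperature-sensitive lit-1 mutant against controls, shifting both for the last day.

The figure then depends on localization and fate. I'll image uterine GFP::POP-1 and LIT-1::GFP after our knockdown. I'll also treat mothers and count their offspring's seam cells against the usual 16 per side. In seam sisters, I'll divide posterior by anterior nuclear POP-1, looking for movement from about 0.75 toward 1.

More nuclear POP-1, less LIT-1, lost asymmetry and fewer seam cells would have me draw our protein restraining POP-1 and possibly promoting signaling. I'd use a dashed line, because seam evidence is indirect. Without agreement, the connection stays unsigned, and I won't design crosses around it.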